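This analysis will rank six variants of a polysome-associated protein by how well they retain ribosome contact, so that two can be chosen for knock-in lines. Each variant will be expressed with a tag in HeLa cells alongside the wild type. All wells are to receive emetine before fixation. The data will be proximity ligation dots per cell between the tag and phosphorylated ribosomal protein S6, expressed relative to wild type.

Emetine is scheduled for every well, including the wild-type reference. This drug lowers the phospho-rpS6 signal of one RNA-binding protein in HeLa cells, as does an hour of cycloheximide at 200 µg/ml. If our protein behaves similarly, the ranking could compare remnants of signal.

We will therefore measure every construct without drug, with the tag alone defining background. If stabilization is needed, we will add wells given 100 µg/ml cycloheximide for 15 minutes, which preserves that protein's signal, and compare each construct with its own untreated count.

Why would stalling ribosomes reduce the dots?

The cause is not established. The protein may depart during sustained arrest, or either antibody's target may become scarcer or less accessible. We will describe a drop as release only after measuring the variant and phospho-rpS6 and confirming departure from ribosomal fractions on a sucrose gradient.

Knock-in candidates will be chosen from the mildly treated wells only if these match the untreated wells for every construct. Otherwise, the drug-free ranking will decide.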